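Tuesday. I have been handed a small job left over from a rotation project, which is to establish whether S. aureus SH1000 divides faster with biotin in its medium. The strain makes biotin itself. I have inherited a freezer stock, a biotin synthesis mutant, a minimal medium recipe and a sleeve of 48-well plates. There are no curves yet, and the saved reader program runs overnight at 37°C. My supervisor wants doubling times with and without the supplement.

My first impulse is to use the saved program, but temperature could decide the answer. Biosynthesis can be expensive without setting the pace of growth, so at the optimum I might get identical curves. At 30°C, supplied biotin may take something like a third off the doubling time. Perhaps adjusting the membrane to the cold raises demand, since fatty acid synthesis needs biotin, though that explanation is unproven.

So I will start at 30°C, and if I get only one run, that will be it. With more time I will add 37°C and a warmer condition, up to 45°C, where I expect any gain to be smaller. Other groups do not all agree on this, which is why I want to see it in our strain and medium.

Next comes the medium. A few nanomolar biotin is enough for full growth, so I will treat it with streptavidin before supplementing half to 4 nM. To keep carryover low, I will wash an overnight rich-medium culture once and dilute it to OD600 0.0001. That should spare me starvation passages. A heavier inoculum would be quicker, but it brings more biotin and would need testing.

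I will load 500 µL per well, include blanks, shake the plate and read it every 15 minutes. The format is convenient rather than essential. The mutant goes into both media and should grow only with biotin.

Overnight will be too short. The time needed is lag + doubling time × log2(target OD/starting OD). If the slower culture doubles in roughly four hours, reaching 0.1 takes about 40 hours plus any lag, so I will book two days.

Afterwards I will fit ln(blank-corrected OD) against time over each exponential phase, calculate ln2/slope, and label every value with temperature and medium. I will repeat this with independent cultures. If the control works and SH1000 shows nothing, my next move is another temperature, before any extra starvation.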